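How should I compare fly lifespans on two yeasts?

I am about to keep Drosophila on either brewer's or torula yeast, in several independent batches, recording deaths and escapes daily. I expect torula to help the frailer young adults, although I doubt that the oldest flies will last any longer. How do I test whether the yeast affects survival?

**Best answer:** Commit now to the generalized Wilcoxon test, which emphasizes early deaths. With R's survival package, run `survdiff(Surv(day, dead) ~ yeast + strata(batch), data = flies, rho = 1)`.

The usual logrank test (`rho = 0`) weights all death times equally, so late deaths can wash out an early benefit. Report it too, but judge the effect's size from the difference in Kaplan-Meier mean lifespan and its confidence interval, never from a p-value. This advice comes from worms, so check the timing in a pilot. Proportional or late effects favor logrank.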